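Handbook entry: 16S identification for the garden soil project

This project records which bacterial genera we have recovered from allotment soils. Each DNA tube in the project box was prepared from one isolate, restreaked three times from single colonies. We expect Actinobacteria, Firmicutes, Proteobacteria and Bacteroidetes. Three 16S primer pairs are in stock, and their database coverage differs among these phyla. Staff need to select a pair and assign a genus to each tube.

1. Choose the pair with the broadest predicted coverage of the expected phyla, favouring a nearly full-length product. Coverage is a sensible guide here because you only need each template to amplify. It becomes unreliable when used to predict read proportions in mixed DNA, where taxa compete and a poorly covered phylum can end up overrepresented. That work calls for group-specific qPCR. Each of these tubes contains one organism, so there are no proportions to distort and no such check is needed.

2. Amplify each extract separately under the pair's standard conditions. Include a known bacterial DNA and a no-template control, so that reagent failure and contamination can be recognised.

3. Run the products on a gel. Accept a single band of about the expected size, provided the blank is clean. A weaker band is fine if it supplies enough DNA for sequencing, because yield plays no part in the identification.

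4. Repeat any failures with a tenfold dilution of template, then with another stocked pair. Dilution relieves inhibition, and changing primers can rescue an isolate with a mismatch near a primer's 3′ end.

5. Clean up the products and Sanger sequence them in both directions. Trim poor ends and assemble a consensus, since base-calling errors reduce the quality of the match. If a trace is mixed, inspect it and the culture, as either contamination or differing 16S copies within one genome can be responsible.

6. Compare each consensus with a curated database of type strains. Assign a genus when the close matches agree, and use a higher rank when they do not. Be cautious with species names, because close relatives often have almost identical 16S genes.

7. Record the primer pair, aligned length, percentage identity and database version beside each tube number, so that the assignment can be reviewed when the taxonomy changes.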